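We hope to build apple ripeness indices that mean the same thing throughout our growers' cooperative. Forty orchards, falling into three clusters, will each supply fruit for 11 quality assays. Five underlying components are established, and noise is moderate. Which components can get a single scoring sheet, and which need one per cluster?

First determine which are shared. Separate cluster PCAs would multiply your sheets needlessly, because identical components often score under .95 congruence even when optimally rotated.

Standardize within orchards and model them jointly, letting zero, one and eventually all five components have cluster-specific loadings. Find where explained variance stops rising appreciably. Keep your established total: under simulation, it lifts correct counts from about half to nearly 90%. Close resemblance can still masquerade as sharing.

Write single sheets for the components remaining common there, and cluster sheets for the others.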